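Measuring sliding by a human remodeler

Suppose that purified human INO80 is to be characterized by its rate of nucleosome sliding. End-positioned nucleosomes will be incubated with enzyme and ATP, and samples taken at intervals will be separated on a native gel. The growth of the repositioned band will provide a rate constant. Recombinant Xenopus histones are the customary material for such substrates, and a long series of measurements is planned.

Histone source deserves a small trial first. Budding yeast INO80 slides long-flank nucleosomes containing yeast H2A, H2B and H3 roughly fiftyfold faster than Xenopus ones at 10°C, although no such effect is established for the human enzyme. Assemble small batches with human and Xenopus histones on identical DNA. Run their gel time courses side by side under the same conditions, including controls without ATP, and sample early enough to capture each rise. If the rates agree within about twofold, keep Xenopus histones for the kinetics. If they differ by more in either direction, use human histones.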